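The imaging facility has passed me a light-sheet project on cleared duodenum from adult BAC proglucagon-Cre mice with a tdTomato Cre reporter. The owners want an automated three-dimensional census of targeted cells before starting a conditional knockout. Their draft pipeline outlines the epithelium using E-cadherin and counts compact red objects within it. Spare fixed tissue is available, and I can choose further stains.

That mask would throw away cells I need to see. Whatever microscope I use, this driver also recombines in hormone-negative mesenchyme that appears in villus interiors during postnatal life. A filter for compact objects would further reject its spindles and strands.

I will therefore segment the lamina propria as a second main volume and remove the shape filter. The spare tissue gets GLP-1, vimentin, α-smooth muscle actin and a nuclear stain, split between matched pieces if channels run short. Adding neuronal or immune markers would only tell me what these cells are not.

I will call a red cell mesenchymal when it sits in the core, is elongated, lacks GLP-1 and carries either structural marker. Doubtful objects go to the confocal. Each mouse gets a specificity value, red GLP-1 cells over red cells in both volumes, and a percentage of villi with red interiors. Patchy labelling means imaging widely.

If interiors are labelled, the owners should test their gene's expression and deletion in separated stroma, because a phenotype could originate there.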